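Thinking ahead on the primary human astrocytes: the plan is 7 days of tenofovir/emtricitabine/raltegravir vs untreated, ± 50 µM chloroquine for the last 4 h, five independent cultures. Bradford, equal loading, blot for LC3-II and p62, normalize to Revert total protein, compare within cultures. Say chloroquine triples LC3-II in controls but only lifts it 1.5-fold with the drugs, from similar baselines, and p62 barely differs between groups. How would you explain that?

Let's set baseline LC3-II to 1 in both groups. With degradation blocked for four hours, controls gain 2 units and treated cells gain 0.5. That is roughly 0.5 against 0.125 units per hour, so we have about a quarter of the control flux.

Could the Revert reference create that gap? A week of drugs might change protein per cell, but that would affect both lanes of each chloroquine pair and cancel in the fold change, as would differences between cultures. To turn 3 into 1.5, we would need a twofold error specific to the drug-plus-chloroquine lanes. Bulk protein turns over in days, and we loaded equally, so that is implausible.

Next, could the block be weaker in treated cells? Roughly 2 mL of medium holds 100 nmol of chloroquine, while a few hundred thousand cells might trap a few nmol, so it won't run out. None of these antiretrovirals is a strongly lysosomotropic base likely to compete with it. If they had already disabled the lysosomes while formation continued normally, we would expect raised baseline LC3-II after seven days. A detection ceiling doesn't fit either, since controls reach twice the treated signal.

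Does flat p62 contradict lower flux? With a half-life of roughly 10 to 24 hours, a four-hour block adds only about 10 to 30 percent, so the difference between groups could be hard to see. Over seven days, altered synthesis and proteasomal disposal can offset slower autophagic removal.

We would therefore read this as reduced autophagic flux, most likely because the drug combination slows LC3 lipidation and autophagosome formation. The similar baselines imply that a similarly sized pool is being both filled and cleared more slowly, which chloroquine reveals. We can report roughly 75 percent less LC3-II accumulation over four hours, with no demonstrated change in p62 turnover.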